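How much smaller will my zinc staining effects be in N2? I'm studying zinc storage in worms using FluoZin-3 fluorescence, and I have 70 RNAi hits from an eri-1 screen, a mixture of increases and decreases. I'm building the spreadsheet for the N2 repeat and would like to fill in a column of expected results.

Many will be smaller, but also predict a few that flip, possibly strongly. Enhanced RNAi depletes more deeply and reaches extra tissues, and either could change the sign. The evidence is sparse, so check with your dye.

Run both strains together, calculate log2(RNAi / own empty-vector control), and test two-sided. When the confidence intervals sit on opposite sides of zero, mark the hit "reversed" and repeat it. Then dilute that clone with empty-vector bacteria in eri-1. Getting the N2 direction suggests depth. Otherwise, compare gut-only with neuronal knockdown.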